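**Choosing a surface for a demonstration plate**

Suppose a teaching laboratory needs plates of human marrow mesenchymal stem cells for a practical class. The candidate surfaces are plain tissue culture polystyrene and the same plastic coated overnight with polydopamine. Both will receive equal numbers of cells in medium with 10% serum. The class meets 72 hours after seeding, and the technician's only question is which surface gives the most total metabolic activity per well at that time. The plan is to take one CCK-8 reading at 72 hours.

A single viability reading can mislead when it is used to judge growth or toxicity. On a heavy layer of polydopamine alone, these cells hold on more firmly but divide more slowly, and their signal starts above that of uncoated wells before dropping below it at 24–72 hours. Laboratories differ in what they find, so anyone studying growth should check signal and cell number both early and late, and would normally choose a light coating or add collagen.

The technician, however, is asking only about total activity at one fixed time. A well with fewer cells and a well with less active cells would count equally against a surface, so there is no need to tell them apart. Earlier readings could not change the choice either.

The ordinary procedure therefore serves. Seed replicate wells of both surfaces together, add the reagent at 72 hours, and incubate them for the same period. Subtract each surface's cell-free blank and compare the means. Prepare the class plates on whichever surface reads higher.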